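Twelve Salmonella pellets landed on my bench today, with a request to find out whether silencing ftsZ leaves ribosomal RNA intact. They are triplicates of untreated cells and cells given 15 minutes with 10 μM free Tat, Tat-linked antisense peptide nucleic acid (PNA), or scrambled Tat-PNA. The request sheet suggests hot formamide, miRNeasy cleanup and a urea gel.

Six of these pellets saw Tat joined to PNA. With hot formamide, those risk a conspicuous 23S and 16S shift that survives cleanup and could pass for ribosome damage. A normal free Tat lane would falsely reassure me about the prep.

I will keep the columns but open the cells with lysozyme (0.5 mg/mL in TE, 5 minutes, room temperature), followed by 3.5 volumes of RLT and ethanol to 60%. One replicate goes first, so I can see whether each conjugate's bands sit level with the untreated ones before committing the rest.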